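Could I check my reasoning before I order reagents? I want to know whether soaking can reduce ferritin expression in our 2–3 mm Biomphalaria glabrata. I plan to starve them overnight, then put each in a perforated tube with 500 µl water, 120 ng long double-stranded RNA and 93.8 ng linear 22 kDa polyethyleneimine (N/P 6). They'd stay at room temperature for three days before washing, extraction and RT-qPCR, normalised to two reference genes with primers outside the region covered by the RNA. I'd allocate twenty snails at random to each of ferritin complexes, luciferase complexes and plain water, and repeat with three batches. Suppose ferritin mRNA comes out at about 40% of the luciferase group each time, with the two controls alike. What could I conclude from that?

Let's follow the RNA from the tube onwards. Your amounts do give N/P 6, and with the perforations above the waterline the complexes stay with the snail. Some will stick to plastic, shell or mucus, and some will degrade, but those losses weaken knockdown and cannot create a ferritin-specific fall.

Polyethyleneimine can damage membranes, so you might worry about analysing only hardy survivors. However, you have about 0.19 µg/ml, partly bound to RNA, well below the several µg/ml or more that typically harms cultured cells. Substantial mortality is unlikely. To produce a 60% drop, it would also have to remove high-ferritin snails selectively from the ferritin group, although the luciferase group gets the same polymer. Recording deaths per group is enough.

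At extraction, leftover double-stranded RNA could come through the washes and be reverse transcribed, but your primers lie outside it, so it won't be counted. Starvation and confinement could shift ferritin expression, but all groups share them, and your matching controls argue against a general response to the complexes. Differences in RNA recovery are handled by the reference genes.

You could conclude that soaking in these complexes reproducibly lowers ferritin mRNA by about 60% at three days, in a sequence-dependent way consistent with RNA interference. That is an average over the extracted tissue for the transcript your primers detect, so it doesn't establish which organs responded or how far ferritin protein fell. The design answers your question, and I'd go ahead and order.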